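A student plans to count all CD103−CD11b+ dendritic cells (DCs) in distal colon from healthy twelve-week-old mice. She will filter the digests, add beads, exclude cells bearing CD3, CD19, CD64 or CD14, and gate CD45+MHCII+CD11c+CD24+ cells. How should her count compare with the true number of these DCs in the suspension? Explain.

Each exclusion assumes that a marker belongs only to unwanted cells. In a new setting other lineages may share it and be misclassified, as when a zebrafish pacemaker reporter labels cells covering the heart and makes a mutant seem rich in pacemaker tissue.

Here CD14 is treated as exclusive to monocytes and macrophages, but a colonic Th17-inducing DC subset also expresses it. Her count will be low, and that subset will vanish.

Merely dropping the CD14 exclusion would give an overcount. About 30% of the conventional CD64-negative gate is CD14+, and alongside the DCs it holds macrophages lacking CD64, F4/80, CD88 and CX3CR1. She should give CD14 its own channel, add CD26, and sum the CD14−CD26+ and CD14+CD26+ cells, omitting the CD14+CD26− macrophages.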